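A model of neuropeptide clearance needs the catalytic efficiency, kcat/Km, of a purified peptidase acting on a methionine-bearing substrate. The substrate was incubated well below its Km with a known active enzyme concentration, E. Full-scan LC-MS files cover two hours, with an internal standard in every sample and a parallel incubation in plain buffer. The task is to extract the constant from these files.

Unmodified peptide U disappears through cleavage, with rate constant k, and oxidation, with rate constant a. Thus dU/dt = −(k + a)U, and fitting U overestimates k. Oxidized full-length peptide X, potentially nearing half the total, follows dX/dt = aU − kX if cleaved equally fast. Adding gives d(U + X)/dt = −k(U + X).

Therefore, extract the unmodified, +16 and +32 Da forms, sum their areas assuming similar responses, and divide by the internal standard. Fit any decline exponentially to obtain kcat/Km = k/E. The buffer incubation cannot reliably supply a, which may depend on the enzyme preparation.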